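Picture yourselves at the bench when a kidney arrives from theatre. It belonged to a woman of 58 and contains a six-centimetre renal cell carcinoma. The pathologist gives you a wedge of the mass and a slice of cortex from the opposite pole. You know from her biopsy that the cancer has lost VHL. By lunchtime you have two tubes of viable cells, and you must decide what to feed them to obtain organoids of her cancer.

The usual choice is every growth factor available, but that helps normal cells hidden in the wedge take over. Remove A83-01 and R-spondin1, which benefit healthy kidney and which these cancers seldom need. Keep EGF. You might expect VHL loss to make it unnecessary by inducing the cell's own ligands, yet most such tumours still require it. Mutations can mislead, so use both tubes. Withdraw each factor from tumour and cortex side by side, compare organoid counts with full medium, and choose omissions that set back only the cortex.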